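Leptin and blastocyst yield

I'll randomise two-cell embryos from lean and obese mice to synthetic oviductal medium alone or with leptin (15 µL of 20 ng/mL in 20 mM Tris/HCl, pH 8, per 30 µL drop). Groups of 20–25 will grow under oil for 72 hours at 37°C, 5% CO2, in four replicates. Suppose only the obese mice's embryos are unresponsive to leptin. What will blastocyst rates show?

Let's draw the drop before predicting anything. Of its 30 µL, 15 µL is leptin solution, giving us 10 ng/mL leptin and 10 mM Tris. The comparison drop is undiluted medium, so we have changed much more than leptin.

We might first worry about Tris toxicity. At 10 mM for three days it could contribute some harm, although the CO2 incubator will pull the initially alkaline pH down. The larger problem is what that solution lacks. Oviductal medium is roughly 270–280 mOsm, while 20 mM Tris/HCl is only about 30. Mixing them equally gives us roughly 150 mOsm, and halves the salts, bicarbonate, energy substrates and protein. Mouse embryos tolerate a fair range of osmolality, but this is far below normal culture conditions, and under oil it persists for all 72 hours. Even if we meant 15 µL added to 30 µL, we would reach only about 190 mOsm.

Could leptin's effect still show through? We would be looking for a modest change in blastocyst rate on top of swelling, impaired cleavage and arrest. That injury needs no leptin response, so the obese mice's embryos will suffer it too. Any difference between the groups could simply reflect their tolerance of the stress.

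So we should expect blastocyst rates to fall, probably sharply, in the leptin drops for both lean and obese mice, rather than shifting in the lean group and staying level in the obese group. We could wrongly conclude that leptin inhibits both. To fix it, we dilute a concentrated stock into complete medium, for example 10 µg/mL at 1:1,000, give controls the same vehicle, and check osmolality and equilibrated pH. A Tris control at the present volume would reveal the damage but would not make this a useful test of leptin responsiveness.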